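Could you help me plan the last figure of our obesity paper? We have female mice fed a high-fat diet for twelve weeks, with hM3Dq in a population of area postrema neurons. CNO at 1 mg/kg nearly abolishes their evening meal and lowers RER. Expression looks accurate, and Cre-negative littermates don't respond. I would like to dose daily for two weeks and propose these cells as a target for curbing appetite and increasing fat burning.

Hold the two-week run until you have titrated the CNO. Your dose can activate brainstem cells so strongly that mice approach torpor, which also reduces eating and RER. Your littermates lack the receptor, so they cannot test that possibility.

1. Allow three days of calorimeter acclimation and three of baseline.
2. Test vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Record body temperature before injection, then 2 and 24 hours later.
3. Examine expenditure hour by hour. With gases in ml/h, kcal/h equals (3.941 × VO2 + 1.106 × VCO2)/1000.
4. Calculate fat oxidation in mg/h as 1.67 × (VO2 − VCO2). When metabolism slows, fat's share can rise without any more being burned.
5. Take forward the lowest effective dose that leaves both temperature and expenditure intact, and show stronger doses separately.

As little as 0.03 mg/kg may suffice, but that figure rests on a different population in males, so trust your own curve. If appetite never falls without metabolic slowing, present them as one combined response.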